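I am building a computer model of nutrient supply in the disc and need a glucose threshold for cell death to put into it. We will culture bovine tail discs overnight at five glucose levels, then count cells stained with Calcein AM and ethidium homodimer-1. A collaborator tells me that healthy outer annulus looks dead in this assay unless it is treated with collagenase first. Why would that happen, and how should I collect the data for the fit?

It looks dead because most of its living cells fail to turn green under direct staining. They vanish from the count, leaving mainly the damaged cells, which still stain red. Collagenase takes the reading for healthy bovine outer annulus from a few percent to around 90%.

Why the green fails is unsettled. One possibility is that Calcein AM crosses dense matrix less easily than the red dye, and the enzyme loosens that matrix. Another is that surface cells use up the Calcein AM, and the enzyme alters their metabolism. The treatment works whichever is true.

Fitted to undigested counts, your model would predict outer annulus death even with plentiful glucose. So remove the bone, cut 3–5 mm pieces, and allow 1 hour at 37°C in 1 mg/mL Collagenase P, made up in serum-free high-glucose DMEM, before adding the dyes. For each region, include fresh tissue to show that living cells are detected and killed tissue to show that dead ones lack green. Count three or more images per piece, and fit your threshold to 100 × green/(green + red) from the digested samples.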